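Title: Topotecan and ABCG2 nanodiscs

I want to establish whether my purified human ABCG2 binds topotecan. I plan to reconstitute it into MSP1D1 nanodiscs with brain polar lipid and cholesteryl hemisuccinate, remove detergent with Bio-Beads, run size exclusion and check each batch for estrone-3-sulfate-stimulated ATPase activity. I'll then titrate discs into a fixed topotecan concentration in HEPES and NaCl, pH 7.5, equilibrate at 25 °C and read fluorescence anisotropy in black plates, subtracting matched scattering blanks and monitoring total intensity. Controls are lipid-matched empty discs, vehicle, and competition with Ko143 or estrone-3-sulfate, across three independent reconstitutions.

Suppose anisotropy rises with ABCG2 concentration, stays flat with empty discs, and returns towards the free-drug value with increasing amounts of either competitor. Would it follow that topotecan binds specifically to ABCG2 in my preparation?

Anisotropy depends on how tumbling compares with fluorescence lifetime, so we can begin with those times. Free topotecan rotates in roughly a few tenths of a nanosecond and emits over a few nanoseconds, while a loaded nanodisc takes around a hundred nanoseconds to turn. Bound drug should therefore be far more polarized than free drug.

Can we bind enough to see it? If the dissociation constant were roughly 10 µM, then 1 µM transporter would capture about a tenth of a dilute probe, raising anisotropy by perhaps 0.02 to 0.03. That is measurable. We might run out of discs before reaching saturation, but this would limit an affinity estimate without undermining evidence of binding.

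At those concentrations, lipid outnumbers transporter by around a hundred to one, so membrane partitioning deserves attention. However, matched empty discs supply the lipid and scaffold and give no rise. Scattering is subtracted, and neither scattering nor viscosity should disappear when a little competitor is added. Quenching could raise anisotropy by shortening the lifetime, but the intensity readings would expose that.

Topotecan also opens from lactone to carboxylate over tens of minutes at pH 7.5. The forms may bind differently, shifting the apparent affinity, but both tumble rapidly when free, so hydrolysis cannot readily imitate this pattern. Nor can transport concentrate the drug, because there is no ATP or enclosed compartment.

Could the competitors mislead us? Both absorb mainly well below topotecan's excitation wavelength, and vehicle controls cover the solvent. Hydrophobic Ko143 might perturb the lipid, but the chemically different, more soluble estrone-3-sulfate gives the same reversal. Displacement from ABCG2 is the simplest shared explanation, and stimulated ATPase activity independently indicates functional protein.

With those results, I would be confident that topotecan binds specifically to ABCG2 in your preparation, and the risk of an artefact producing the whole pattern is low. That conclusion requires neither an exact affinity nor proof that all three ligands occupy an identical site. Go ahead as planned.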